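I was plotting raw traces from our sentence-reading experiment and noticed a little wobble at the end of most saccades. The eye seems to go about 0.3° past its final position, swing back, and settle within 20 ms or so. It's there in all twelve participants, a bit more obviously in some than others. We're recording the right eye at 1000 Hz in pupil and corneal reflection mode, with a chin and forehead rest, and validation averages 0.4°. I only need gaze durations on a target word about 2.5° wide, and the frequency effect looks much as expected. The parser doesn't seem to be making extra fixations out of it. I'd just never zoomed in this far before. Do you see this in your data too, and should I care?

Yes, this is routine in pupil-based recordings, and you needn't worry about it for gaze durations. It's called a post-saccadic oscillation, and 0.3° settling within about 20 ms is typical. Much of it comes from the pupil moving relative to the eyeball as the iris wobbles after the abrupt stop. Its size varies with the person, pupil size and saccade, so the differences among your twelve are expected.

The parser may count the wobble as part of the saccade or the following fixation, which shifts fixation onset by some milliseconds. That should be essentially the same for high and low frequency words, leaving your effect intact. It also barely moves the average fixation position, so word assignment is safe on a 2.5° target.

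Since you aren't getting extra fixations, keep your settings and usual short-fixation cleaning, and report the parser thresholds in your methods. If you later analyse landing positions at letter resolution, use the settled position, since 0.3° is about a character in many displays.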